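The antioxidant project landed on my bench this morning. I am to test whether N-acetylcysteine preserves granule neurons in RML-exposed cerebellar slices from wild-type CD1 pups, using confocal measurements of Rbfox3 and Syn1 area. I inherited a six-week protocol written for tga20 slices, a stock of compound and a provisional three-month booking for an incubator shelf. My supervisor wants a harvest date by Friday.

I will set the main comparison for day 168, with a second well-replicated harvest on day 140, and extend the shelf booking. Good slices survive that long. Unlike tga20 tissue, which overexpresses prion protein, wild-type tissue degenerates about as slowly as the mouse does. Prion load plateaus around day 77, but measurable loss takes roughly nine more weeks, so at three months my antioxidant would probably have nothing to prevent. Because these dates have little replication behind them, I will confirm that untreated infected slices have fallen below age-matched mocks before judging protection.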